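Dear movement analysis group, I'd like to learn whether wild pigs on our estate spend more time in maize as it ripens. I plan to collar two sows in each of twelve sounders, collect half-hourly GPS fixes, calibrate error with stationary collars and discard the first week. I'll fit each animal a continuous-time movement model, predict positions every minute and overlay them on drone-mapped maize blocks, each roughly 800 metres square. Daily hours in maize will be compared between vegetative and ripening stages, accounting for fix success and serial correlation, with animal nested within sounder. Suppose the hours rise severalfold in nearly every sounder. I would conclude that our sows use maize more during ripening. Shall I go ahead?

An hour that a sow spends in maize has to be captured by the collar, placed correctly by the model and assigned to the right block. The first place it could go missing is under the canopy, since tall maize can reduce fix success and accuracy. However, that would tend to hide time in the ripening crop, working against the rise you describe. You are also calibrating error and accounting for fix success.

Interpolation is the next concern. Predictions every minute add no information beyond the half-hourly fixes, so brief raids may be missed and predicted paths may cut across corners. This could be serious for narrow strips, but your blocks are about 800 metres across, against GPS errors of roughly tens of metres. Bouts lasting hours should leave several real fixes inside a block. A sow resting just outside the boundary could sometimes be misplaced, but that is unlikely to generate a severalfold increase in nearly every sounder. Missed short visits early in the season could affect the exact ratio, with little chance of reversing its direction.

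Sows in one sounder travel together, and your nesting handles that dependence, while discarding the first week limits the influence of capture. Ripening also coincides with taller cover, changing weather and shifts in other foods or hunting. Those would complicate a claim that ripe grain attracts the pigs, but you are claiming only greater use during that stage. Similarly, limiting the conclusion to your sows avoids extending it to boars or other estates.

Go ahead as planned. If the increase is as large and consistent as you suppose, I am confident that the risk of a tracking artefact is low and that you can conclude your sows use maize more during ripening.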